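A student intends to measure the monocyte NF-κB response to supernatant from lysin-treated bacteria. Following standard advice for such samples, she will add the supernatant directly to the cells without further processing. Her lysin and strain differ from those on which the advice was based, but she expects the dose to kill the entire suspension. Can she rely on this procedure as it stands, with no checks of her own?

She can rely on unfiltered material to avoid losses on a filter, but she must establish its sterility herself. A dose expected to kill everything may leave survivors, and a response to living bacteria would not answer her question.

The advice has a sound basis. Supernatant from Pseudomonas aeruginosa killed by GRC-ML07 stimulates NF-κB in reporter monocytes, and the customary passage through a 0.22 µm membrane removes that activity. Leaving out the membrane prevents the loss regardless of its mechanism. Whether her own lysin and strain would suffer the same loss is a separate question, which a few extra wells can settle.

She should begin by dividing a single preparation, keeping the larger part as it is and passing the smaller through a 0.22 µm filter. Next comes the essential check, in which 100 µL of each is plated on Mueller–Hinton agar and incubated overnight at 37 °C, assuming that her strain grows under those conditions. No colonies are allowed. If any appear, she should revise the treatment and prepare fresh material, since rescuing the batch by filtration would bring back the original risk.

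She then adds 20 µL of each part to 50,000 monocytes in 180 µL. Buffer wells define the baseline, and lysin-only wells show whether the enzyme preparation is itself stimulatory. After 20 hours, she reads the reporter and verifies that the cells are viable.

Given sterile samples and living cells, a reduced response to the filtrate shows that filtering underestimates activity in her system. Matching responses that exceed the controls without saturating the assay permit filtration in later runs under the same conditions. Baseline responses to both leave the matter open.

She should therefore keep her choice of sample, plate every preparation, and report the unfiltered response as the activity of the supernatant.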